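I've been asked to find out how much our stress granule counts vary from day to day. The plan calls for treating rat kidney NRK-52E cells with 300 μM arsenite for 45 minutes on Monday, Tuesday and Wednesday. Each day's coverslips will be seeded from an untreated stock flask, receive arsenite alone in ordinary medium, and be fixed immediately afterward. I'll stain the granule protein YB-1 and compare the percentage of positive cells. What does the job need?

Three days of arsenite makes me stop and think about the cells' history. NRK-52E cells that have recently recovered from arsenite show suppressed granule formation, with the nuclear proteins HuR and TIA-1 displaced into the cytoplasm. The PKR inhibitor C16 does this in the same line at 5 μM, without lowering phosphorylation of the translation factor eIF2α. If I were restressing cultures, I'd need previously unstressed cells for comparison. If I were adding that drug, I'd need a phosphorylation blot and HuR staining.

But each coverslip comes from untreated stock and is fixed after its only exposure. Wednesday's cells will never have met Monday's arsenite, and none of them will see an inhibitor. There is no earlier treatment to affect the count.

Ordinary scoring therefore answers the question. I'll include an unstressed coverslip each day, keep seeding density and microscope settings constant, and count coded images with one definition of a positive cell. Then I'll report the three percentages and their spread. I'm going ahead with the schedule as written.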